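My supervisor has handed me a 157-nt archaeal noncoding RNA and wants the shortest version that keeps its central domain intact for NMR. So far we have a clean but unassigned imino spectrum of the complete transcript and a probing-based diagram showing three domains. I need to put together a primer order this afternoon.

I cannot trust the diagram's boundaries, so I need primers every 10 nt from both ends. I will compare each fragment's iminos with the parent's under identical conditions, requiring all core peaks and no newcomers. A misfold must not stop me, since cutting further may remove the offending strand. I will therefore try shorter, asymmetric pairings too. Where neighbouring spectra change, even between two failures, I will move one end in single-nucleotide steps, because folding can depend on a residue that probing overlooks. The shortest match then gets a NOESY comparison.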